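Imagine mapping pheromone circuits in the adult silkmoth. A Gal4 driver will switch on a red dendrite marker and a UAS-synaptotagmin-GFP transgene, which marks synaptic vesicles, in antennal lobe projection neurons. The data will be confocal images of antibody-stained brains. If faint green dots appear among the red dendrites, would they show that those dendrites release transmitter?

Staining reveals GFP wherever it is made, so observed green equals Gal4-dependent signal plus Gal4-independent background. In adult Drosophila, a UAS-DenMark, UAS-synaptotagmin-eGFP stock stains the subesophageal zone whether the targeted taste neurons have dendrites or terminals there, probably through stray expression. Should your moth reporter behave similarly, background would pass for output. Measure that term in several moths lacking Gal4, matching reporter copies, staining and imaging. Accept signal clearly above their range as evidence of output only where it follows membrane-labeled branches that also carry an independent release-site marker.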